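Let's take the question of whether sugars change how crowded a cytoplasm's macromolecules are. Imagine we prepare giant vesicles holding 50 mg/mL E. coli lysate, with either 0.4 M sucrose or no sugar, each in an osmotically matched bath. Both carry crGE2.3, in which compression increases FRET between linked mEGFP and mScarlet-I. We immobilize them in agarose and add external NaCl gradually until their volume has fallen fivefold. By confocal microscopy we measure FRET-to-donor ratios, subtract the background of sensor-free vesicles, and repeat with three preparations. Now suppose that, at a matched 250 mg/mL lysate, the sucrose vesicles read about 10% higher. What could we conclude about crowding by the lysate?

We could not conclude that the lysate had become a stronger crowder, because the sucrose itself could account for the difference. Sucrose stays inside as water leaves, so fivefold shrinkage takes it from 0.4 M to 2 M. That is about 680 mg/mL, nearly three times the mass of lysate, and it occupies roughly 40% of the volume.

We are thus comparing the sensor in an aqueous solution with the sensor in a syrup. At this concentration, sucrose favours compact protein conformations and could shorten the linker directly. It also changes refractive index and viscosity, which can alter fluorescence and energy transfer. These effects need not all push the same way, but together they could plausibly shift the ratio by 10%. Matching the baths osmotically, subtracting background and repeating the preparation remove none of them.

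We would next measure the sensor without lysate in 0 to 2 M sucrose at matched final salt, then compare lysate titrations with and without sugar. Only a change beyond the direct effect of sucrose would suggest altered crowding by the lysate.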